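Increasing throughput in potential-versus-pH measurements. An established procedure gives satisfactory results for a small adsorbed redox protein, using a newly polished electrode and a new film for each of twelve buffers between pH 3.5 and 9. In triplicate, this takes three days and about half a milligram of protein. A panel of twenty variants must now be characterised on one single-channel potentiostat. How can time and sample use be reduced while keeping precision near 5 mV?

Measure each film across its reversible pH range by moving the electrode between pots of degassed buffer. Triplicates then need as few as three films instead of 36, cutting protein to roughly 40 µg per variant and time to perhaps half a day.

Use one mixture throughout, such as 10 mM each of acetate, MES, HEPES and TAPS in 0.1 M NaCl. Rinse between pots and equilibrate for 30 to 60 seconds. Gradual film loss is tolerable because midpoint potential usually depends little on coverage.

Start at pH 7 and visit the extremes last, finishing with acid, which can irreversibly inactivate an adsorbed variant even if it is stable in solution. Recheck pH 7 every four buffers and after each extreme. If a film shifts more than 3 to 5 mV or abruptly loses peak area, repeat the affected points on fresh films. Validate against the existing data first. For fragile variants, use separate acidic and alkaline films, each working outwards from neutral.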